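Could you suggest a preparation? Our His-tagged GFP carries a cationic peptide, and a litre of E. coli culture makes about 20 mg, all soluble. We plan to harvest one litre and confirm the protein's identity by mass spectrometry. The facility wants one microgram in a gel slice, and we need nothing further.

Inclusion bodies are the usual fear, but your protein is soluble. What catches my eye is that recovery would hang on one small binding site, beside a sticky neighbour. Covered sites go unrecognised, which may be why amyloid fibrils grown with an amphipol polymer barely light up their reporting dye. Cationic fusions likewise often slip through nickel columns, possibly because their tags are hidden, leaving a meagre, dirty eluate.

That may well happen to yours, but it matters only when yield or purity matters. Capturing even one percent would give you 200 micrograms, and the gel supplies further separation. So lyse, clarify, load onto nickel and elute with imidazole as usual. Run the eluate on an SDS gel, cut out the band of the expected size and send it off.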